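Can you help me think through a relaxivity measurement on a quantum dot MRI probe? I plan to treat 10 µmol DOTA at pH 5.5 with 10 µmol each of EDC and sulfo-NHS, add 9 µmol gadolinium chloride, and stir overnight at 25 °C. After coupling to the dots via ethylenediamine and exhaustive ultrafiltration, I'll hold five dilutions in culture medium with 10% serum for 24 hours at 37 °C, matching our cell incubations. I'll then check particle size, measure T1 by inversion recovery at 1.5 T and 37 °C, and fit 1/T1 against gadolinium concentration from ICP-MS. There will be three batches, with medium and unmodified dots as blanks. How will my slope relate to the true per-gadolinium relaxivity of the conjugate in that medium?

ICP-MS counts all gadolinium, so what matters is whether it is still on the conjugate when you measure T1. Coupling turns one DOTA carboxylate into an amide, lowering its stability and potentially letting zinc displace gadolinium, which phosphate would then trap. However, DOTA monoamides retain the macrocycle's very slow dissociation. A 10% underestimate would need roughly a tenth of the metal to escape, whereas I'd expect well under 1% in a day near neutral pH.

Incomplete loading could also leave gadolinium adsorbed on the dots. Excess DOTA and overnight stirring should chelate most of it, provided the pH stays near 5.5 as protons are released. Exhaustive ultrafiltration then removes soluble metal and uncoupled chelate, so the residue should be minor. Hydrolysis of the active ester mainly costs coupling yield, which ICP-MS accounts for.

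Finally, salts and serum proteins may coat or cluster the dots. Coating is part of their real behaviour in this medium, and aggregation severe enough to cause settling should show in your size check.

Your slope should therefore match the conjugate's true per-gadolinium relaxivity in that medium at 1.5 T and 37 °C, within experimental error. The medium sets the intercept, and the unmodified dots should contribute little.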